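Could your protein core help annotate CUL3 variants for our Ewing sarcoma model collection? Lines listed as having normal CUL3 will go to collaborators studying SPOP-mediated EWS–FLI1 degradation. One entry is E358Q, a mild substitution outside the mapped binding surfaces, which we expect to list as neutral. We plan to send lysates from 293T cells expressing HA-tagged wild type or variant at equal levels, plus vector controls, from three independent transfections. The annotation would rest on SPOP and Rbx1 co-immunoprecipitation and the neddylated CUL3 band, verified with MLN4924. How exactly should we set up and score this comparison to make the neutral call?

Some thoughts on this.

What would these lysates tell me? Matched expression and vector controls cover abundance and background binding. Loss of the upper band with MLN4924 identifies neddylated CUL3. Pulling down and blotting HA separates the variant from endogenous CUL3 reasonably well. A gross assembly defect should show up.

What is lost on the way to the blot? Lysis erases location. SPOP and EWS–FLI1 are mainly nuclear, so a variant that reaches the nucleus poorly could still bind SPOP in the tube. The substrate is also never followed. These 293T cells lack EWS–FLI1, and an assembled, neddylated ligase can still transfer ubiquitin poorly. CUL3 lacking exon 9, for example, binds adaptors and is neddylated, yet fails to degrade WNK kinases normally.

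Does the mild substitution make that gap negligible? It makes neutrality more plausible, and I cannot name a defect for E358Q. But lying outside mapped interfaces mainly predicts normal binding, so these assays would probably pass whether or not it works. Your collaborators depend on degradation. I am fairly sure this panel alone cannot support the label.

How would I set it up, then? Run the three transfections with and without MLN4924. Score SPOP and Rbx1 per recovered HA, and neddylated over total HA-CUL3, each against paired wild type. Then add one functional test. Deplete endogenous CUL3 in a Ewing line and restore depletion-resistant wild type, E358Q or vector, with CUL3 near native levels. Measure endogenous EWS–FLI1 abundance and its decay after cycloheximide in three independent experiments. Wild type must clearly restore turnover relative to vector for the test to count.

Call E358Q neutral for this pathway only if its rescue matches wild type within a margin set beforehand, such as 25%, including the confidence interval. Until then, list it as function undetermined and keep that line out of the normal set.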